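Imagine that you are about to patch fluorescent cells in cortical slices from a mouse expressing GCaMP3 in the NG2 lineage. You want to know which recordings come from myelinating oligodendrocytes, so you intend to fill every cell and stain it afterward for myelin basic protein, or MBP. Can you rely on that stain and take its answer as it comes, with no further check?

If the filled processes join MBP+ sheaths, yes. That is a myelinating cell. A negative needs one more observation, which is that myelin at the same depth has stained. Otherwise the antibody may never have reached your cell.

You are right to take the trouble. We know of a line like this in which layer IV barrel cortex cells, labeled at P3–P5 and picked by live fluorescence, lack MBP even in three-month-old mice. Yet they have linear I–V curves and are CC1+/NG2−. Most likely they are still differentiating, though they could be stalled oligodendrocytes or CC1+ astrocytes.

Here is a procedure that works. Fill with 5 mM biocytin and fix the slice. Permeabilize overnight in 1% Triton X-100 with 10% goat serum. Give it four nights in anti-MBP, diluted 1:100 in that same solution. Wash, then apply secondary antibody and fluorescent streptavidin for two days at 4 °C. Take confocal images 0.3 µm apart. Stain for CC1 and NG2 too, and allow about a week.

Notice that the answer arrives after the recording, so it cannot guide your pipette. If you need myelinating cells, begin with spare fixed sections of the same age, region and induction. Stain with anti-GFP to find the GCaMP3, along with CC1 and MBP, and look for GFP+/CC1+ cells connected to sheaths. If they are plentiful while your patched cells are negative, you are passing them over, and the first thing to try is a reporter shown to remain bright in mature cells. If they are scarce, try a label that does not depend on this line.

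So write "myelinating" beside each cell with MBP+ sheaths. Enter the other linear, CC1+ cells as putative differentiating oligodendrocytes, and tell your reader that you found them by live fluorescence.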